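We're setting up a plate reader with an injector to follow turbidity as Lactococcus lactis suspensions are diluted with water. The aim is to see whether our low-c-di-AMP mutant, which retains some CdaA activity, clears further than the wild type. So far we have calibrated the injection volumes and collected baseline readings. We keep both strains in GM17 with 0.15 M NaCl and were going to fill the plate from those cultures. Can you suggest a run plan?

Grow both strains in unsalted glucose-yeast extract broth immediately before the run, and reserve your present medium for upkeep. It combines two conditions that can keep the mutant from bursting, so your curves might overlap despite a real defect.

Each liter takes 10 mL of 0.1 M K2HPO4 and 13.3 g each of glucose and yeast extract. Use a 1:100 inoculum and stop near OD600 0.5. Salt belongs in separate mutant rescue cultures, spanning 0.05 to 0.2 M. If growth fails without it, use the minimum workable concentration for both strains.

Wash with 0.1 M potassium phosphate (pH 6.5, 10 mM MgSO4), then concentrate the cells to matched densities in tenfold-diluted buffer. Inject water into some wells and that diluted buffer into others. Plot water-well OD divided by buffer-well OD, after blank subtraction, to cancel simple dilution.

The medium effect is known only from limited gel evidence, and swelling also changes turbidity. On your first plate, therefore, compare old and new broths, and check the washes and well supernatants for DNA and rRNA.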